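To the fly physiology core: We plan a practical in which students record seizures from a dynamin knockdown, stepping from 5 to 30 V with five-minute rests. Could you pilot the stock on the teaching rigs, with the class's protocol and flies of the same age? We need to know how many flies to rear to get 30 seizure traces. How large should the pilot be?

Your flies will be stimulated repeatedly, and a treatment can lose force as it continues. In the marine microbe Schizochytrium, even a gene-silencing construct built for steady output represses less as the culture ages. Here, the early trains may protect some flies from later ones, which would mislead anyone who read a failure to seize as a high threshold.

You, however, need only the yield of traces, and the pilot and class will share a protocol. Any protection will be part of the yield in both.

We'll run the ladder as written on 50 flies, which estimates that yield to within about 14 percentage points. Divide 30 by the lower confidence limit of the fraction seizing, and rear that many, plus spares for mounting practice.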